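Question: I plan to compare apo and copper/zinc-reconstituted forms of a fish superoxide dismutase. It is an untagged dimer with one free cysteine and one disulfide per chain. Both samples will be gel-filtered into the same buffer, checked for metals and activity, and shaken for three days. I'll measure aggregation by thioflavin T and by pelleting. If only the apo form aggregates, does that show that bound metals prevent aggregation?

Best answer: Many would worry about copper quenching the dye, but your pelleting assay doesn't depend on fluorescence.

I'd look instead at the catalyst used to prepare one sample. Catalysts can act on unintended substrates, making impostors of the desired product. In some RNA libraries, primer-derived artifacts behave like real tags, possibly because reverse transcriptase copies the primer itself.

Your unintended substrate would be cysteine. In human SOD1, copper loading can oxidize it irreversibly while leaving metal content and activity complete. That protein can resist conditions that aggregate cell-metalated enzyme, probably because it is oxidized. For your enzyme this is only a suspicion, but it would inflate the apparent protection.

Save some protein before stripping, measure its metals, and shake it alongside the others. Label all three with maleimide-PEG in SDS, so that reactive cysteines shift the gel band upward. Also strip some reconstituted protein again. Preserved thiols and restored aggregation would justify your conclusion. Otherwise, rest your claim on never-stripped versus apo enzyme.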